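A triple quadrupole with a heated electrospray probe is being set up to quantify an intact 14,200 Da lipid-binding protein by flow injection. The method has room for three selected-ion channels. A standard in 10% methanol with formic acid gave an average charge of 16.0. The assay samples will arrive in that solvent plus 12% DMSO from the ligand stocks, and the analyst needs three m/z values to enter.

Most people would monitor 15+ to 17+, or go higher because DMSO accumulates in evaporating droplets. Consider, though, where the signal comes from.

Each molecule leaves the spray with z protons and appears at m/z = M/z + 1.007. Extended chains carry more protons than compact ones. Moderate DMSO is thought to compact even acid-unfolded chains, so enrichment need not raise z. At roughly 5–15%, charge can instead fall, by two or three near the upper end.

A channel records total signal times the fraction at its charge. When those fractions move, fixed channels can lose counts without any protein being lost.

For 10–15% DMSO, scale the original mean by 0.85–0.9. Here that gives 13.6–14.4, suggesting 15+, 14+ and 13+ at m/z 947.7, 1015.3 and 1093.3.

That factor rests on thin evidence, and laboratories disagree, so acquire a full scan in 12% DMSO at the final source settings. Calculate the mean from the intensities I as Σ(zI)/ΣI. Since recorded signal is the sum over channels, keep the three neighbours with the largest measured sum.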